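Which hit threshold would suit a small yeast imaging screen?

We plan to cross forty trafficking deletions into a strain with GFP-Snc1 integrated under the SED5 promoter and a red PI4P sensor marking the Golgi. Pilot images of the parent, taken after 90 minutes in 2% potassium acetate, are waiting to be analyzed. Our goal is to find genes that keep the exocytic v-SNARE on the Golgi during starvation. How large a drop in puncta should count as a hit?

No threshold will work with that parent, because it will already look like a hit. Weakly expressed GFP-Snc1 loses its foci in almost every cell in acetate. Your sensor also leaves the Golgi as PI4P falls.

Rebuild the parent before crossing. Tag the other paralog, SNC2, with a single N-terminal GFP at its own locus under the SED5 promoter. Snc2 remains bright on the remodeled trans-Golgi network, giving mutants a signal to lose. Replace the sensor with C-terminally tagged Drs2-3xmCherry, which spans the membrane.

Check the new strain during growth, then confirm that the two labels overlap after starvation, since the evidence for that pairing is indirect. For each deletion, score the fraction of cells with green foci and the fraction with red foci before calculating overlap. Losing only green suggests a Snc2 localization or abundance defect, whereas losing both suggests an altered compartment.

Set your threshold from the variation among independent parent cultures starved for the same time. Some normal cells lack Drs2 foci, and that share grows as starvation continues.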